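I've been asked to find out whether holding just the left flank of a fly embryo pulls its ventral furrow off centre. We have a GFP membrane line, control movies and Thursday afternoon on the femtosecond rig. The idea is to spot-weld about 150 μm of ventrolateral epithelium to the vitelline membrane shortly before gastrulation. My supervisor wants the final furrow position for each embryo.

Final position means the weld has to survive all of invagination, so where exactly do I aim? My instinct is to go slightly inside the cells, where I can see clearly. But 2–5 μm under the surface would buy me only temporary restraint. The flank would break loose and move more normally, and I might conclude that holding it hardly matters. I need the focus right where cells meet vitelline membrane, and I must keep adjusting it as I work along the egg's long axis.

I'll begin at 1,030 nm and 50 MHz, with 40 ms exposures and about 200 mW at the filled back aperture of our 1.1 NA water lens.

I shouldn't celebrate a motionless flank in the first few minutes, since it would be motionless anyway. I'll record to the end and run a kymograph across every weld. If it holds, the furrow should move left. If the treated cells start travelling ventrally, I'll stop that analysis there and fix my depth first. I have no measured failure rates to lean on, so each embryo gets checked.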